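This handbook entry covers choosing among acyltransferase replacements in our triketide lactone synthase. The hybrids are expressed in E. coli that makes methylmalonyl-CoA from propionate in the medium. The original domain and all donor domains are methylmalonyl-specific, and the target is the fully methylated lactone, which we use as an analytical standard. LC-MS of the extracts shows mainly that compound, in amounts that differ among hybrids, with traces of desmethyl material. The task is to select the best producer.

The usual approach is to feed propionate alone and judge hybrids by their products. Its flaw appears with malonyl-specific replacements, which can look defective because malonyl-CoA is scarce, and which need MatC, MatB and malonate for a fair test. Here every donor uses methylmalonyl-CoA, which the feed already supplies, so the ordinary comparison is appropriate.

1. Grow replicate cultures of each hybrid and the parent in rich defined medium to an OD600 of 0.6. Matching growth stages keeps the comparison fair.
2. Cool to 18 °C and add 0.1 mM IPTG and 20 mM propionate. Cooling helps folding, and propionate provides the required extender. Omit malonate, since extra malonyl-CoA is not needed for this target.
3. Harvest every culture after six days and record its density, so that poor growth can be distinguished from poor production.
4. Quantify the target against a standard curve, because absolute titre determines how much you can isolate.
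5. Select the hybrid with the highest reproducible titre, provided it beats the parent. Predominantly methylated product is the expected outcome for these domains.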